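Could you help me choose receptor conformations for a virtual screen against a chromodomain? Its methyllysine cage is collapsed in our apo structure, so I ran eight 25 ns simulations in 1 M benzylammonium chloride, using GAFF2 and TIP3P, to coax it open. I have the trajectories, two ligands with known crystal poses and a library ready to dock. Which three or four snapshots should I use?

Before choosing snapshots, check that the benzylammonium mixed. Aromatic cations can stack despite their charge, leaving fewer free probes, so your trajectories may underrepresent the open cages your screen needs.

Calculate cluster sizes and the radial distribution function between ring centres. If the probes are dispersed, keep your runs. If you find lasting stacks and a strong peak at 3.5–6 Å, rerun with an uncharged dummy atom fixed at each ring centre. Give dummy pairs a Lennard-Jones interaction with Rmin = 12 Å (6 Å in Amber's Rmin/2 field) and ε = 0.0001 kcal/mol. Zero their interactions with every other type, or they will repel water and the cage too.

These values rest on limited experience with protonated isoindoline, so verify that your peak vanishes and the curve settles near one. Discard the mixing period.

Then add separate pyrimidine runs and cluster on cage side-chain RMSD. Look through the minor clusters for wide, roomy cages, and screen against those that redock your two ligands within 2 Å.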